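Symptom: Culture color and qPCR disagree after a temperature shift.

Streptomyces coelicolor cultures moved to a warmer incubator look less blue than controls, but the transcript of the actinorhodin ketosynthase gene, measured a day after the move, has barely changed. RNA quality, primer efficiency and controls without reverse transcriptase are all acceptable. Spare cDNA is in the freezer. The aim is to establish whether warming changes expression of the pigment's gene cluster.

Genes in one cluster, even on one transcript, can fall, rise or hold still under the same stress. Internal promoters, premature termination and uneven RNA decay are possible causes. Your result thus applies only to the ketosynthase gene. Amplifying across gene junctions would exclude none of these causes. The essential repair is to measure the other genes, starting with the spare cDNA.

1. Tabulate all the act genes by job: backbone synthesis, tailoring, export or regulation.

2. Design an amplicon within each, or obtain per-gene RNA-seq counts. If you can afford only a subset, include every job, every transcription unit and several synthesis genes, and narrow your claims to match.

3. Harvest replicate warmed and control cultures at a fixed hour daily, through stress onset and preferably recovery, since genes may react on different days.

4. From those harvests, measure pigment per unit biomass, the practical equivalent of per cell for mycelium, and a stress indicator such as growth rate. Physiology may run about a day behind RNA.

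5. For each gene, calculate ΔCq = target Cq − mean reference Cq. Given near-perfect efficiency, log2 fold change = control ΔCq − warmed ΔCq. Graph these by day with confidence intervals, without pooling genes.

6. Fit ΔCq ~ gene × temperature × day, with random effects for culture and RNA sample. Look for interactions that include gene and temperature together. One significant gene beside a nonsignificant one does not establish a difference.

7. Where two genes diverge, see whether warming shifts the Cq gap between them, which removes reference-gene error. Verify unexpected behavior with another amplicon.

Declare a cluster-wide response only if the genes concur, and no effect only if all intervals rule out a meaningful change. Failing that, report each gene and whether it tracks the pigment. Evidence for such divergence is limited and its frequency is unknown, so let this panel decide whether one marker will serve for your strain under warming.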